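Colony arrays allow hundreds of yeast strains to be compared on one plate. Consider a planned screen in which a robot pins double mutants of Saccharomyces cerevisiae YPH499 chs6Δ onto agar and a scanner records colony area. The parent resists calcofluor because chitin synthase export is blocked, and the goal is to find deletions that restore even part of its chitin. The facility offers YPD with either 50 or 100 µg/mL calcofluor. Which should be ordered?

Add plates of buffered synthetic complete (SC) medium with 50 µg/mL calcofluor, and order the 50 µg/mL YPD to run beside them. A scanner still measures growth, and in this strain a partial suppressor can look fully resistant on YPD at that dose. SC can bring it out as partial inhibition, although why is not established. The stronger YPD plate is no substitute, because limited evidence indicates that it can inhibit a trafficking mutant that has gained no chitin.

Prevent dye precipitation by including 0.7 M KH2PO4, pH 7.0, at 10% of the SC's final volume. Pin dye-free copies of each medium, and compare each strain's area on dye with its area without dye.

Before the full run, pin wild type, the parent and the weak suppressor chs6Δ apl6Δ on YPD, buffered YPD and buffered SC at 0, 50 and 100 µg/mL. This checks the facility's recipes. Screen at the lowest dose that resolves the suppressor from the parent, using YPD alone only if it does so, and measure chitin before accepting any key or inconsistent hit.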